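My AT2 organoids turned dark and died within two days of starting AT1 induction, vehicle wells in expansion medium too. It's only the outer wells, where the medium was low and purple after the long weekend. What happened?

The outer wells almost certainly dried down over the weekend. Evaporation concentrates the salts and can expose the domes, and the purple colour means the medium went alkaline. Since vehicle wells died too, the induction isn't to blame.

Check the incubator's water tray, door seal and CO2, especially if the inner wells or other plates look pinker than usual. Next time, use only inner wells, fill the outer ones with sterile PBS, and give about 750 µL per well in a 24-well plate before a long weekend. Keep the plate away from the door and fan, and start inductions when someone can feed them at 48 hours.

Discard the affected wells. Inner wells with normal volume, colour and morphology are fine to carry on with.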